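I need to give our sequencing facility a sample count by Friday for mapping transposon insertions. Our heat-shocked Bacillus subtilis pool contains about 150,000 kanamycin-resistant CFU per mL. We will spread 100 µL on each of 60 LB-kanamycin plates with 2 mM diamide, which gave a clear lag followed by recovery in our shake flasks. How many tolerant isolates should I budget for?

Your 2 mM comes from flasks, and on agar it may leave you nothing to sequence. Dense cultures probably consume diamide collectively, but isolated cells face a steady diffusing supply. Before booking, spread your usual heat-shocked inoculum on fresh kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM. Select the level giving separate, satellite-free colonies at 40 hours. Expect a tight window, perhaps near 200 µM. Multiply its colonies per plate by 60 for your budget ceiling, since most picks will prove ordinary when retested in broth.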